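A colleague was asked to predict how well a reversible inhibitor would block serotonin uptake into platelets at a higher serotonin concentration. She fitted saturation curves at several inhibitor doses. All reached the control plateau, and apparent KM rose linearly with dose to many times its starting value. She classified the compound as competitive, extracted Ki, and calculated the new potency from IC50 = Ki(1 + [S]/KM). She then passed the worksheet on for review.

Her analysis is sound. Extra titrations at low and high substrate are needed when Vmax drops and KM seems steady, since an uncertain KM can mask a preference for the inward-facing transporters that accumulate during uptake. Her curves instead recover the full plateau, with a large, orderly increase in KM. Serotonin overcomes this inhibitor, which it could not do if it were enriching the inhibitor's favored state.

She should keep the competitive equation, using the uninhibited KM and the intended serotonin concentration, and report the higher IC50 that it predicts.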